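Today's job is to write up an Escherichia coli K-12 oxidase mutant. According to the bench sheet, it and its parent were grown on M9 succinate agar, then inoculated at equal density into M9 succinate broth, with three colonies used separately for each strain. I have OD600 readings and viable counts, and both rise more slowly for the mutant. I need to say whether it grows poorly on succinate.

Weak broth growth can come from a true defect or, in some respiratory mutants, from moving directly off rich agar into defined liquid. In the latter case, I would try a passage on solidified broth before judging. These cells, however, came from M9 succinate plates, so their nutrition never changed, and the parent shared that history. Another passage is unnecessary. I will fit ln(OD600) against time during exponential growth for each culture, compare the slopes, and report the slower rate as a growth defect in this medium.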